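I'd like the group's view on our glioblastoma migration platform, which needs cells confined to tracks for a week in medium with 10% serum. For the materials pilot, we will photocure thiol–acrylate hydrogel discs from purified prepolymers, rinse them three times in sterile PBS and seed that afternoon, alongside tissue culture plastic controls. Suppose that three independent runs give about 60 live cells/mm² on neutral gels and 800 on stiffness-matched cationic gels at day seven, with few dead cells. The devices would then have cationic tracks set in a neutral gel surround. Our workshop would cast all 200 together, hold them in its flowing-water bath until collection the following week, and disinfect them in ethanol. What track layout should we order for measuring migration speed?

Any track layout depends on the neutral surround staying nearly free of cells for a week. The pilot suggests that it resists adhesion, but a day-seven count reflects survival and growth as well as attachment.

Stiffness cannot readily explain the contrast because it was matched, and three independent runs make a seeding accident unlikely. Fouling by serum is also an insufficient objection by itself, assuming the pilot used the intended medium, since the difference lasted seven days.

A harder alternative is that fresh neutral gels release something that kills cells or arrests their growth. Purified prepolymers reduce that possibility, but photocuring can leave initiator fragments and unreacted material, and three rinses will not empty the interior of a disc. Few dead cells at day seven offer little reassurance, because early casualties detach and disappear with medium changes. Plastic controls in separate wells never encounter the extract. Healthy cationic cultures count somewhat against toxicity, but a charged formulation may cure differently or swell and clear its residues faster.

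The pilot therefore cannot distinguish a surface that cells cannot grip from one that is temporarily hostile. This matters because the devices will receive about a week of running water followed by ethanol, which amounts to a thorough extraction. If residues kept the neutral discs bare, production would remove the very cause of confinement, and cells could spread across all 200 devices. Thiol–acrylate networks also contain hydrolysable esters, so soaking might alter the surface itself. Intrinsic resistance remains quite plausible, particularly with a very hydrophilic backbone, but it has not been shown for the material as delivered.

A small batch of both gels should go through the workshop's full bath and ethanol treatment, then be seeded beside fresh discs in 10% serum and counted on days one and seven. If washed neutral gels remain sparse while cationic gels support cells, straight parallel tracks are a sensible choice for measuring speed. If they become populated, the surround needs reformulating. The order for now is those test discs, with the 200 devices held back.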